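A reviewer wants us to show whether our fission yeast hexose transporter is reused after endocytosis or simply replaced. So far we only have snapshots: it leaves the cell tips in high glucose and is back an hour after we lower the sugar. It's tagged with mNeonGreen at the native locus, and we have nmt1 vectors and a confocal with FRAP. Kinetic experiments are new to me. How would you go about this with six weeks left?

I would use bleaching to separate old protein from new in your existing strain. Internalize the transporter in high glucose. Just before lowering glucose, bleach some cells entirely and leave their neighbours untouched. In lectin-coated dishes, take a short z-stack every 5 minutes for 90 minutes. Measure background-subtracted tip and internal fluorescence in about 30 cells on each of three days. Tip signal in bleached cells estimates new protein, and the extra signal in neighbours comes from the existing pool. Check that bleached cells keep growing, and bleach some in cycloheximide to measure whole-cell recovery from dark or still-maturing mNeonGreen.

As a second test, add 100 µg/ml cycloheximide for the last 15 minutes in high glucose, then lower the glucose with the drug still present, alongside a solvent control. Tips brightening as internal puncta fade indicates reuse. Failure to return is ambiguous, because cycloheximide can itself block recycling of the budding yeast permease Fur4. That may not hold for your transporter, but if bleaching shows reuse and the drug prevents return, favour the bleaching result.

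Spend week one on a pilot, including FM4-64 to mark vacuoles. If nearly all the internalized signal is inside them, replacement is likely, and the glow is probably just the cleaved tag. Use weeks two to four for replicates, leaving two for analysis and writing.

Keep nmt1 shutoff with 15 µM thiamine as a fallback, since it needs a new strain, takes hours to repress fully and loses native glucose regulation.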